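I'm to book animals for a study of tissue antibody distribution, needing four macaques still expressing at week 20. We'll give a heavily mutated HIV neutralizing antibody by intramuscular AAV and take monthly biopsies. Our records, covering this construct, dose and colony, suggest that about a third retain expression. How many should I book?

This leans on an inherited number, and those mislead when the new subject differs from the old, as when CT software tuned to iodine overcorrects calcium for body size. HIV antibody failure rates can likewise exaggerate the risk for a simple mouse-rhesus chimera, which can last for months without immunosuppression, probably in part because it's less mutated.

But that error needs a change of class, and I have none. The records describe the very construct, dose and colony I'll use, so their losses are the ones to expect. Twelve animals would give four on average. I'll use the recorded rate and add the usual binomial margin, booking about sixteen.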